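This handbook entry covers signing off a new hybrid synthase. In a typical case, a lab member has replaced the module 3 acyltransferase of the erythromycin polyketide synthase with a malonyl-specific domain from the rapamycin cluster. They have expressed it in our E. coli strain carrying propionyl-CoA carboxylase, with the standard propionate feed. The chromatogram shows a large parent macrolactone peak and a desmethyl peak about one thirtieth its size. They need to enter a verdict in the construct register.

The telling detail is that propionate was the only precursor fed. It builds up methylmalonyl-CoA, while the new domain depends on a small malonyl-CoA pool that fatty acid synthesis drains. That imbalance can outweigh a real malonyl preference, and correcting it can change the product ratio by two orders of magnitude.

1. Enter "undetermined" for now. A single feed cannot distinguish poor selectivity from poor supply.

2. Move the synthase into a host with Rhizobium trifolii matB and matC integrated at a neutral locus under lacUV5. This is the essential change, because MatC admits malonate and MatB joins it to CoA. Feeding malonate to the ordinary strain has little effect.

3. Grow in rich defined medium until OD600 reaches 0.6, then cool to 18 °C. Supply 0.1 mM IPTG, 20 mM neutralized sodium malonate and 20 mM propionate for a six-day incubation. Propionate stays because the remaining modules depend on it.

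4. Include controls lacking matBC, lacking malonate and lacking both. These show whether any gain comes from the added pathway.

5. If the dose needs adjusting, titrate malonate at constant propionate. Track cell density as well as product, because excess malonate slows growth.

6. Log the host, feed, both absolute titres and their molar ratio. Desmethyl titre must itself increase, since losing parent product also raises the ratio. Note any surrogate standard, which makes quantities less certain.

7. Base the verdict on the fully supplemented cultures. Experience covers few domains, and even a good response may give only about 1 mg/L.

8. If the ratio stays put, check malonyl-CoA by LC-MS, or express RppA in a parallel culture and read flaviolin at 340 or 520 nm. Misfolding and gatekeeping become reasonable suspects once supply has demonstrably risen.

9. Do not suppress native malonyl-CoA synthesis by deleting bioH and withholding biotin. The correction works without this, and propionyl-CoA carboxylase would lose its cofactor.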